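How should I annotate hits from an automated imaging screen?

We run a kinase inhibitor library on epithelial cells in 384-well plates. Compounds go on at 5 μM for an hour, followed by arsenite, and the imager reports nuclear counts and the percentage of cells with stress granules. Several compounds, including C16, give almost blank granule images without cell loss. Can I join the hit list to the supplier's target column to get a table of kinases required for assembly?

That table could credit the wrong proteins. C16 is sold as a PKR inhibitor and arsenite works chiefly through HRI, yet your dosing schedule can remove granules without weakening eIF2α phosphorylation. C16 shares with actinomycin D the ability to drive nuclear HuR and TIA-1 into the cytoplasm. The arriving proteins are thought to bind the free mRNA that would otherwise aggregate. Your current readout would miss this, so run follow-up plates.

1. Give every hit wells with and without arsenite, alongside matching vehicle wells, and stain HuR. Have the software calculate mean intensity in the nuclear mask divided by mean intensity in the cytoplasmic mask for each cell. Flag compounds that lower this ratio. This is the most valuable addition.
2. Detect granules with endogenous YB-1, since HuR and TIA-1 backgrounds change and overexpressed YB-1 inhibits assembly. Export total granule area × (mean granule intensity − surrounding cytoplasmic intensity).
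3. Lay out a grid of concentrations and preincubation times, and graph that signal against the HuR ratio. Look for target inhibition with HuR unmoved, or knock the target down.
4. Assay phospho-eIF2α. If it remains high in wells lacking granules, the compound acts downstream or in parallel.
5. Substitute 2.5 μg/ml puromycin plus 10 μM VER-155008 for arsenite. Then remove the hit compound while keeping both stressors present. With C16, expect nuclear HuR and granules to recover together in roughly an hour.
6. Move priority hits to coverslips to test whether they need a nucleus. Apply 1 μM cytochalasin D for one hour, spin the coverslips inverted at 8,000 × g for 25 minutes at 34°C, wash, and rest them for an hour. Apply drug and stress, then compare enucleated cells with intact neighbors. Actinomycin D suppresses only the intact cells, but this is not established for C16.

Label flagged hits as unresolved. The relocation evidence is correlative and comes from a single cell line. Unflagged hits also need validation, since trapping polysomes, as cycloheximide does, blocks granules another way.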